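An assay that is satisfied by a little activity can't tell me whether most of that activity has gone. I met this twice in today's reading.

In prostate cancer cells given an androgen receptor blocker, knocking down the receptor delays stress granules, which are clumps of RNA and protein. The customary harsh stress conceals the delay, probably by driving assembly so hard that the receptor's help is unnecessary.

Likewise, Mycobacterium marinum with two deleted genes restored can grow normally in amoebae while one product, EsxA, remains invisible on a blot. A trace is probably enough for growth, so full growth doesn't certify full expression.

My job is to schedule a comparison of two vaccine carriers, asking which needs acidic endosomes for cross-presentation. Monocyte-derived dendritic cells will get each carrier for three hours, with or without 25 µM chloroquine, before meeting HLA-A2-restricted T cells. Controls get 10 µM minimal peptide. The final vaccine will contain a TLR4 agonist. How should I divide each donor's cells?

Before counting wells, I notice that my only evidence of healthy presentation would be one very strong stimulus. A response at its ceiling stays there while capacity drains away. My peptide resembles the harsh stress, and HLA-A2 the scarce EsxA. This chloroquine exposure can lower surface HLA-A2 while sparing the peptide response, probably because the T cells remain saturated. Scarce processed peptide may have no such margin, so I could overrate acidification for both carriers. The evidence is thin and the bias unquantified, but extra donors wouldn't remove it.

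So I'll reserve cells from every donor for HLA-A2 staining after each inhibitor, at matching dose, duration and activation state, and add peptide diluted to match each carrier's response. If HLA-A2 falls, I'll write only "chloroquine-sensitive". Separately, TLR4 stimulation can make an antigen's presentation proteasome-dependent. I'll therefore include epoxomicin and MG132, and split the cells to assign routes with and without 100 ng/ml LPS, added alongside the carrier.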